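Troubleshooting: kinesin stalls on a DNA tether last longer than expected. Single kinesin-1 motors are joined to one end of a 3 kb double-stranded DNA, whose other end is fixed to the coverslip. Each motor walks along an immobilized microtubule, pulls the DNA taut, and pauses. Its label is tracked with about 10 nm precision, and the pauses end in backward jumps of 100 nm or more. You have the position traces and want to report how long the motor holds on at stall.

A hasty analysis might divide these durations by 1.5 to allow for the DNA, which would understate the holding time by a third.

That factor belongs to freely trailing cargo. A large cargo slows a detached motor's diffusion, which probably lets it rebind near the same spot too quickly for the camera to notice. Consecutive runs then merge, even though drag is negligible.

Here the DNA is anchored and taut during every stall. When the motor lets go, recoil pulls it backward, and the jumps are about ten times the tracking precision or more. The detachments are visible, so the usual analysis is right.

1. Set a threshold for backward jumps that is well above the noise and below the observed jump sizes, such as 50 nm for these traces.

2. Start timing each stall when the position reaches its plateau, using the same rule for every trace.

3. End the stall at the first jump that crosses the threshold. If the motor catches the microtubule again and climbs back, score the next plateau as a new event.

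4. Mark stalls cut short by bleaching or the end of the movie as censored, meaning that they lasted at least as long as you saw.

5. Choose one minimum duration and discard shorter events. If the distribution is exponential, estimate its mean by summing the time that all retained events spent beyond that minimum and dividing by the number that ended in a jump.

6. Bootstrap a confidence interval, and report the mean without a cargo correction. State the jump threshold, because any smaller slips would go uncounted.

If you also need an unloaded value for comparison, measure motors without DNA. Motors trailing unanchored DNA could give an inflated reference, so show the bare-motor duration alongside any such measurement.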